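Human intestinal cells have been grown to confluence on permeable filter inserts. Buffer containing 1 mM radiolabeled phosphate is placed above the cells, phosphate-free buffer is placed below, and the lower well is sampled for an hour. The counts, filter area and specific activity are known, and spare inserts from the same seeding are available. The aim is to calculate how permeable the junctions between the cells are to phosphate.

Run the same gradient backward on the spare inserts, and calculate junctional permeability from that flux. The reason follows from how tracer reaches the receiver.

At donor concentration C and zero voltage, diffusion contributes P·C in either direction. An absorptive carrier adds to the apical-to-basolateral flux only:

Jab = Vmax·C/(Km + C) + P·C

Jba ≈ P·C

Far above Km, the carrier term levels off at Vmax. Nothing requires P·C to exceed that plateau, so even a sparse, saturated carrier can dominate across a tight monolayer.

Subtracting gives active flux ≈ Jab − Jba, and the second equation gives P ≈ Jba/C. The usual Jab/C is therefore too large by Jab/Jba, which exceeds two whenever the carrier supplies most of the flux. Alone, it measures apparent total permeability. Both terms are steady over time, so linear accumulation cannot distinguish them. Inserts are unclamped, so verify that the voltage is negligible or move them to a clamp.

The equations also tell you which concentrations to use. The saturated carrier and diffusion contribute equally at C ≈ Vmax/P, with Vmax estimated from the subtraction. The active share, Vmax/(Vmax + P·C), falls to 10% at nine times that concentration. Start near 0.1 mM for the carrier and 70 mM for diffusion, using pH 6 to limit calcium phosphate precipitation. These values rest on limited mouse evidence, so confirm symmetry at your high concentration with a confidence interval on Jab/Jba.

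For an independent estimate, apply low-NaCl and then high-phosphate solution to each face in turn. Correct the voltages for liquid junction potentials, obtain permeability ratios from the Goldman–Hodgkin–Katz equation, and scale them using resistance. If you include mouse tissue as an active transport control, ileum should exceed jejunum at 0.1 mM.

The derivation assumes no secretion or edge leak, either of which inflates Jba. Identifying the carrier takes inhibition or knockout. Finally, 70 mM exceeds luminal levels and can add osmotic and electrical gradients, so it cannot give the passive share in vivo.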